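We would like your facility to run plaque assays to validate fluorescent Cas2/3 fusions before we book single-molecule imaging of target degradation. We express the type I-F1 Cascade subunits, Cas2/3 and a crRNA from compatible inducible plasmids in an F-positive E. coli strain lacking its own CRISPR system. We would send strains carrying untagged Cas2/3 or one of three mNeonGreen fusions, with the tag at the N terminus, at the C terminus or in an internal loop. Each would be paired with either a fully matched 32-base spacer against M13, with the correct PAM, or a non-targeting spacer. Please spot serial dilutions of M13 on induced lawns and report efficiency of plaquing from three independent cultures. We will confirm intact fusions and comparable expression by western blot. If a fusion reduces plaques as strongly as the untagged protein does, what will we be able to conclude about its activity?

An M13 infection begins with a single circle of about 6,400 bases, which becomes a Cascade target once it is converted to the double-stranded form. Against that, I would expect induced plasmids to supply hundreds or thousands of Cascade and Cas2/3 molecules. With such an excess, I have to ask how little activity would suffice to stop a plaque.

Possibly it needs no nuclease activity at all. Cascade binds a fully matched target tightly, and nearly all of M13 consists of genes or signals needed for propagation. A bound complex could obstruct transcription or replication, depending on its position and strand. M13 plaques are only zones of slowed growth, so reduced phage output could make them vanish. The non-targeting spacer cannot distinguish this from degradation, because it removes binding and cutting together.

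Even if protection does require cutting, I expect the assay to saturate. A fusion working at a tenth of the normal rate might still destroy the first few genomes before infection takes hold. Both strains would then show only rare escape plaques, whose frequency reflects the phage stock. Yet that tenfold defect would matter greatly when you watch individual molecules.

I am less worried about tag cleavage or unequal expression, since your western blots should catch substantial amounts of either, although a trace of untagged enzyme would count for more at full induction. Host CRISPR activity is excluded by your strain, and loss of the F pilus should generally show up as poor plaquing on the matched non-targeting lawns.

As designed, then, equal plaque reduction would show that the fusion is compatible with spacer-dependent protection. I am quite sure it would not establish normal degradation, and it might not establish any.

I would run the assays with two additions. Please send a nuclease-dead Cas2/3 strain, mutated in the HD active site, with each spacer, and let us plate the panel at several lower induction levels. If the dead enzyme permits plaques while a fusion tracks the untagged protein as protection weakens, that is good evidence of useful nuclease activity, and I would book imaging. If the dead enzyme protects equally well, this assay cannot validate the fusions with that spacer.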